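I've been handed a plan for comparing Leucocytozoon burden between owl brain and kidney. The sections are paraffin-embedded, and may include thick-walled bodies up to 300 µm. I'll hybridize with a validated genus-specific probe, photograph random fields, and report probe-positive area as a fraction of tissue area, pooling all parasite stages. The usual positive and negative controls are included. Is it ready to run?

Those large bodies give me pause, because objects of different origin can look alike. Pollen counters, for example, overestimate viability when stained blobs, probably cytoplasm, pass for grains. The equivalent here is a vessel stuffed with ordinary meronts, whose wall imitates a capsule and gets the whole thing called one megalomeront.

But that error needs a step in which shape earns an object its name, and this plan has none. The probe identifies parasite material, and every stage goes into one total. Labeled meronts inside a vessel belong in that total just as a labeled megalomeront does.

So there is no need to establish what the walls are made of. I'll run the plan as written, with the usual controls, and report the probe-positive fraction for each organ.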